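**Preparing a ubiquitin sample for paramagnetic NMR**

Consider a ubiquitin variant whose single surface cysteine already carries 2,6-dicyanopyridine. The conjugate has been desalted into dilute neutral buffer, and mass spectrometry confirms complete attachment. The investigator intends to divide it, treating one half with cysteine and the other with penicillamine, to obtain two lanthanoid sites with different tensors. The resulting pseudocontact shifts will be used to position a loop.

Each site requires condensation at both nitriles, which calls for salt as well as concentrated aminothiol. Related cyanopyridine ligations are a misleading guide. With 10 mM cysteine, an overnight incubation can be expected to convert neither nitrile in salt-free buffer and only one in 300 mM NaCl. Below 100 mM aminothiol, stalling after one addition is typical.

Each portion is therefore brought to 50 µM protein, **0.5 M aminothiol and 300 mM NaCl**, with 50 mM Tris-HCl and 10 mM TCEP, at a final pH of 7.5. After 30 minutes at 25 °C, the conjugate should have gained 208 Da with cysteine or 264 Da with penicillamine. Half that gain signals a single addition and should prompt a check of both concentrations. Always verify the mass, because little is known about how the salt effect varies among proteins.

Only fully converted material goes into low-salt NMR buffer. Quantify it at 280 nm, adding 6850 M⁻¹ cm⁻¹ (cysteine) or 5400 (penicillamine) to the protein's coefficient, then supply about 0.6 lanthanoid ions per tag.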